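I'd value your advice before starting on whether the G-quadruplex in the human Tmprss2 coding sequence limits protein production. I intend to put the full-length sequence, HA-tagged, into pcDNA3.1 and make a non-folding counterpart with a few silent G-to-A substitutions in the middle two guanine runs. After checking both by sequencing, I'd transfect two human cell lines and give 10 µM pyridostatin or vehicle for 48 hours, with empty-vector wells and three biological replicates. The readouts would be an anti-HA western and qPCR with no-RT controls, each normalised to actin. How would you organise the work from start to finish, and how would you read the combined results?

The two constructs differ in codons as well as folding, but a few synonymous changes in a full-length sequence are unlikely to shift translation much unless they introduce rare codons. Plasmid delivery can also differ, and actin does not correct for that. Dividing protein by transgene mRNA from the same transfection largely does.

Pyridostatin can damage DNA, slow growth and alter actin or promoter activity. Those effects should be shared by both constructs, so the mutant provides the appropriate correction. Any effect of the plasmid's own DNA quadruplex on transcription would appear in the qPCR.

The design is sound. Confirm that the substitutions are silent and remove predicted folding, sequence both plasmids, and prepare them in parallel. Transfect equal amounts, then split each transfection between drug and vehicle. At 48 hours, collect matched protein and DNase-treated RNA. Use a transgene-specific amplicon away from the quadruplex, and quantify unsaturated HA bands, including any autocleavage product.

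More protein from the mutant at similar mRNA levels, together with drug suppression mainly of the wild type, would support quadruplex-mediated translational repression. Parallel changes in mRNA and protein would suggest transcription, stability or delivery. Equal suppression of both constructs would indicate a drug effect independent of this motif.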